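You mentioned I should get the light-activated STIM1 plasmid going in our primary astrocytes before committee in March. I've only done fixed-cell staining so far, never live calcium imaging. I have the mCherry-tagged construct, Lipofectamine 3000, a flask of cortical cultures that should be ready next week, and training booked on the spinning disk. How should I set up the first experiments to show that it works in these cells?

Start with Fluo-4, letting the 488 nm laser both activate the construct and report calcium.

- Plate on coated glass-bottom dishes and transfect at 70% confluence with about 1 µg DNA per 35 mm dish. Change medium after four hours and image at 48 hours.
- Load 2 µM Fluo-4 AM for 30 minutes, wash, and rest 20 minutes in HEPES saline containing 2 mM calcium.
- Find expressing cells, from dim to bright, using only 561 nm, then image at 488 nm every two seconds for five minutes. The first frames are your baseline.
- Finish with 100 µM ATP to confirm responsiveness.

Success is a sustained rise that is absent in mCherry-only controls and calcium-free buffer, across three cultures. If responses are weak, compare dim and bright cells before adding DNA, since higher expression sometimes reduces the response. If dim cells do better, use less or co-express Orai1.

Practise with ATP on untransfected cells during training, keeping power low because strong light alone triggers astrocyte calcium.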